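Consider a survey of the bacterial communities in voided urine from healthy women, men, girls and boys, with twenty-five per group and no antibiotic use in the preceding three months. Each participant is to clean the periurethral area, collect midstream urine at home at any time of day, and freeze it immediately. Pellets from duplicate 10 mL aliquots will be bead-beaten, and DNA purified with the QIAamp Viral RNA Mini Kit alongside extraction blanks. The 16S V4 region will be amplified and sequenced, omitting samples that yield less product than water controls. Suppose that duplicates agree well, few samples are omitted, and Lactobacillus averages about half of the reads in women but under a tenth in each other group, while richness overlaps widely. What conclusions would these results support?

The natural reading is that women's voided urine differs in composition, with a much larger share of Lactobacillus, while richness does not clearly distinguish the groups. Agreement between duplicates supports technical repeatability, and the few omissions leave little room for selection bias.

Voided urine picks up urethral and genital bacteria even after cleaning, so some of the women's Lactobacillus probably comes from the vagina. This would undermine a claim about bacteria living in the bladder. The survey concerns voided urine, however, and those organisms are part of what it sets out to measure. Reagent background, shared across groups and monitored with blanks, is an implausible source of a more than fivefold difference confined to women.

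The straightforward conclusion holds. Bacterial DNA is reproducibly detectable in the voided urine of most of these healthy adults and children, and Lactobacillus makes up a much greater average proportion in women than in men, girls or boys, without an evident difference in richness. That pattern fits the oestrogen-associated expansion of urogenital lactobacilli after puberty.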